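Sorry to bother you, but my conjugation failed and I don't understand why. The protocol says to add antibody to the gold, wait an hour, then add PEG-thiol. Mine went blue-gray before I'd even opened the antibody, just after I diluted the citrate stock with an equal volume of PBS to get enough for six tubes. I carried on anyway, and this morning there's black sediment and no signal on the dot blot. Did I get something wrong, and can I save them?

It was the PBS, which is an easy mistake to make. Its salt screens the charge that keeps citrate gold particles apart, so they clumped and turned blue-gray. Those tubes can't be saved, but your antibody stock should be fine, as should any undiluted gold that's still red.

Next time, use the gold undiluted in smaller portions, or dilute it with ultrapure water. Adjust to your protocol's pH, typically 8 to 9, with a little dilute potassium carbonate. Keep antibody in PBS to a few percent of the volume, or desalt it. Wait the hour, add PEG-thiol, and introduce PBS only after coating is complete.

Try one tube first. It should stay red throughout, so stop if it turns purple or blue.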